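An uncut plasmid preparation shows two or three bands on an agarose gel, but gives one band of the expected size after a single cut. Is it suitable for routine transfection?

Yes, that's what a normal plasmid preparation looks like. Uncut plasmid runs as several forms: supercoiled DNA is usually fastest and brightest, while nicked circles and dimers run more slowly. A single cut converts them all to the same linear molecule, which is why you get one band of the expected size.

Ideally, the supercoiled band should account for most of the uncut DNA, since that form transfects best. I'd only make a fresh preparation if it were a minor band and transfection were poor. Don't judge the uncut sizes against a linear ladder, because circular DNA migrates differently.

An A260/280 of about 1.8 to 1.9 and an A260/230 of around 2 or above indicate adequate purity. An ordinary column preparation is generally fine for robust lines such as HEK293T, while primary or immune cells are better served by an endotoxin-free one. For a six-well plate, start with 2 to 2.5 µg per well on cells at 70 to 80% confluence.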